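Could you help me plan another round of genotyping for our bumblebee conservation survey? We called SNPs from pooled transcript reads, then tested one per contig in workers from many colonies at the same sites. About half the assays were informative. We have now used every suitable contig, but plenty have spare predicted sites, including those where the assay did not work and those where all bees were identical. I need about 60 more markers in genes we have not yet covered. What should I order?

Identical genotypes often trace back to erroneous reads or a rare haplotype, either of which can generate several unhelpful predictions along one contig. Dead assays more likely come from an intron or mismatch beneath one oligo. Your two groups are therefore unequal prospects. Order about 120 assays from the contigs that failed, moving off the old oligo positions, and expect around half to be informative again. Turn to the monomorphic contigs only if you run short, allowing three assays per marker instead of two. These allowances are not well established, so check them on a small batch first.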